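A hasty reader of urine data might conclude that drinking water raises a metabolite. Concentrations are divided by osmolality, a measure of how concentrated the urine is, and drinking lowers that divisor. Any signal that doesn't dilute, such as instrument background, then appears to climb.

Protein blots offer a similar trap. Long treatment with certain inhibitors of the enzyme AKT can reduce its amount, for unknown reasons. Phosphorylated AKT expressed as a share of the total is then inflated. In both cases, a change in the reference is credited to the thing being measured.

**Exercise**

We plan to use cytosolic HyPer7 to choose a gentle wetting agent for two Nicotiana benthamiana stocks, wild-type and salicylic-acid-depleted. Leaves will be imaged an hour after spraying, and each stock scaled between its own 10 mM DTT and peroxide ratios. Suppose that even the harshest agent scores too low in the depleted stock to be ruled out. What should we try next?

**Solution**

Each stock brings its own reference, so any peculiarity in how that reference responds ends up in the score. The sprayed leaf's ratio corresponds to the metabolite or phosphorylated band, and the DTT reading to osmolality or total AKT. Here the reference is subtracted as a zero point. If it rises, scores fall, and an irritating spray could be approved.

The analogy can't tell you that it does rise. That is a fact about these plants: DTT can oxidise HyPer7 when salicylic acid is depleted, probably because reductive stress triggers peroxide production.

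Before trying higher spray doses, read DTT-treated and mock-infiltrated leaves of both stocks at three minutes. Wherever DTT fails to lower the ratio, obtain the floor from cytosol-targeted ascorbate peroxidase alone, checked against leaves lacking the added enzyme. If no floor passes and the stocks have similar maxima, rescore every spray with wild-type endpoints, calling the scale wild-type-referenced.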